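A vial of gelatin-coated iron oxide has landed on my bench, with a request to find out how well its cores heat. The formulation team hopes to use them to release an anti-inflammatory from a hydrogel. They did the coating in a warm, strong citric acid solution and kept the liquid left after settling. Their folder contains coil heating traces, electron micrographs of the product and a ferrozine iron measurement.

I'll weigh the cores magnetically and divide the watts by that mass. Warm citric acid creates dissolved iron and minute fragments that contribute negligible heat, and with gelatin these may account for most of the ferrozine reading.

That means freezing a known volume, recording its moment to 5 T, removing the diamagnetic background and projecting the high-field line to zero field. The intercept, divided by the specific magnetization of bare cores this size, gives oxide mass, which I'll scale to the heated volume. Ferrozine then tells me what share of the iron is magnetic. That varies too much between preparations to guess.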